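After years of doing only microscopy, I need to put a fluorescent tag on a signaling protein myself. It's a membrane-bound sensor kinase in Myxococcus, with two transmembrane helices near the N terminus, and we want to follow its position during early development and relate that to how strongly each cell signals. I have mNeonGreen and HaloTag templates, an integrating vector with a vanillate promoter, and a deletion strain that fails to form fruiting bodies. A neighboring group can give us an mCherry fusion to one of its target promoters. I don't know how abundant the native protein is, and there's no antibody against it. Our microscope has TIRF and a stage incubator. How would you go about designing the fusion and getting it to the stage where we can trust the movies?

I'd put mNeonGreen on the C terminus, after a flexible glycine/serine linker of 10 to 15 residues, and aim to express it from the native locus. That end should be cytoplasmic, and tagging it leaves membrane insertion alone. Your vanillate vector is a quick first test, but it won't reproduce developmental regulation.

- Check function first. Integrate tagged and untagged versions into the deletion strain and try 0, 5, 50 and 500 µM vanillate. Compare fruiting on CF or TPM agar at 24, 48 and 72 hours, and spore yield at five days, against wild type. Use the lowest dose that rescues, since overexpression can hide a weak fusion and create clusters.
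- Make the native fusion by kanamycin/galK allelic exchange, preserving any overlapping downstream gene's ribosome binding site, and repeat those tests. Blot with anti-mNeonGreen across early development to see abundance and check for cleaved tag.
- Add the mCherry reporter at a compatible integration site. Confirm that it depends on the kinase and responds alike in tagged and untagged strains.
- Image at 32 °C on thin starvation agarose pads in a humid chamber, or in submerged culture in MC7 buffer. Include untagged cells for autofluorescence and single-color strains for bleed-through.
- Start with phase contrast every 30 seconds for tracking and fluorescence every five minutes. Myxococcus is sensitive to blue light, so check that motility and aggregation match those in unilluminated fields.

Use widefield or oblique illumination for quantification, because TIRF sees only the membrane nearest the glass and can mistake height changes for relocalization. If the signal is too dim, switch to HaloTag with a far-red ligand such as JF646, which also gives an independent check on any foci. If the fusion doesn't rescue, try a longer linker, then the N terminus.

Remember that mCherry matures slowly and persists, so compare localization with its rate of increase, allowing for a lag of tens of minutes or more.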